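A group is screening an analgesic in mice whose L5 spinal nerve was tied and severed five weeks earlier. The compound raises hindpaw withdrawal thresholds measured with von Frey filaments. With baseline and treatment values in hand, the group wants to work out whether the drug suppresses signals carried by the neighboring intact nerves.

Withdrawal can begin in any afferent connecting skin to cord, so available input equals spared input plus reconnected L5 input. In rats, L5 can grow around its ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. The second term therefore cannot be assumed zero, and thresholds cannot separate the two. Mice need their own verification. After behavioral testing, look beneath the knot for a translucent or whitish strand, then record centrally cut L5 dorsal root filaments while stimulating the sciatic nerve and paw. Until that route is excluded, report both possible sources.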